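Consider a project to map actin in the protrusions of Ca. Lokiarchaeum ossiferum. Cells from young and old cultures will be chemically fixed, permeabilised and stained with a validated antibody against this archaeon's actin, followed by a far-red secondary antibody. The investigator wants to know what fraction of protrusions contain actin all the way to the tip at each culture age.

A fluorescence image shows actin only where the label reaches and binds it. In living L. ossiferum, that makes the choice of probe decisive: SiR-actin and FastAct_X give almost no staining, although original FastAct marks actin in both cell bodies and protrusions. Live recordings carry a second difficulty, since protrusion growth measured with FastAct in this species is only about half that of unstained cells. Live work therefore takes location from FastAct and speed from unstained samples.

Here the cells are fixed, and the label is an antibody already validated for their actin. Detection does not depend on any of the live probes, and there is no growth during imaging to be slowed. Ordinary immunofluorescence answers the question.

Process both culture ages with the established staining protocol, and acquire images at the same settings. Outline protrusions in transmitted light, overlay the antibody channel, and apply one rule for whether signal reaches the tip. For each culture, divide the number stained to the tip by the total scored, and compare those fractions between ages.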